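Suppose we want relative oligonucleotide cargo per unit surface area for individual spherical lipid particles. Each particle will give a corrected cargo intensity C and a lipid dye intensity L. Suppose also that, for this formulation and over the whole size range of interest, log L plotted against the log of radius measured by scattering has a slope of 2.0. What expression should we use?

Cargo intensity counts molecules, so C = aN, where N is their number and a is a constant. Area is A = 4πr².

Dividing by a lipid dye fails to give surface density when that dye follows r³, as premixed Rhod-DOPE does in MC3 mRNA particles. Here, however, the slope against an independent radius establishes L = br², with b constant.

Substituting gives A = 4πL/b, and therefore N/A = (b/(4πa)) × (C/L). The prefactor is the same for every particle, so use C/L as relative cargo per unit area.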